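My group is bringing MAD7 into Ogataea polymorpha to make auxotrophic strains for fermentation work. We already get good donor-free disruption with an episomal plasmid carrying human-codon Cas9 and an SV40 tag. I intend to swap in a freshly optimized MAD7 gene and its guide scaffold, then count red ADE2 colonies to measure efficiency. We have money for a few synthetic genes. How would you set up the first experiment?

Spend that money comparing pairs of coding sequence and nuclear localization signal (NLS). Success with Cas9 does not validate SV40 for MAD7. In Komagataella phaffii, SV40 usually leaves MAD7 nearly ineffective, while the Set7 NLS generally works much better, and different human optimizations still vary severalfold. That evidence is narrow and may not transfer to Ogataea, so test it directly.

1. Obtain exact copies of a human-optimized gene validated with Set7 and the developer's E. coli-optimized gene. Forbid vendor reoptimization.
2. Fuse each, without its stop codon, to either the K. phaffii Set7 NLS or SV40, followed by a stop. Keep the promoter and scaffold constant.
3. Test all four constructs with the same two or three ADE2 guides, alongside empty vector.
4. Record transformant yields, score 40–70 random colonies each, and sequence several red ones. Scarce transformants suggest toxicity.
5. Keep the best pair unchanged. Using each new target's measured edited fraction p, screen enough colonies, n, for 1 − (1 − p)^n to reach 0.95.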